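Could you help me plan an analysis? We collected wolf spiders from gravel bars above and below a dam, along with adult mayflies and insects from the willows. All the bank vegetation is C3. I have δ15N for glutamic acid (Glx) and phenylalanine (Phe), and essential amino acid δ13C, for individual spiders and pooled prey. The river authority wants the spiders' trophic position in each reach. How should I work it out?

The customary calculation, TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64, would leave your spiders roughly 0.75 too low. It expects about 7.6‰ from every link, and spiders seem to supply nearer 1.9‰. I suggest this plan.

1. Most importantly, handle their link separately: TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64.

2. Obtain each sample's algal protein fraction, f, from your carbon measurements, treating litter as terrestrial. Set β_mix = 3.4 × f − 8.4 × (1 − f).

3. Keep the customary calculation for insects, without pinning them to level 2.

4. Because 1.89 is weakly established, see how far the spiders' Glx−Phe difference exceeds that of the lowest prey sharing their food base. This approximate upper bound argues against 7.6‰ if it is much smaller.

5. Propagate all input errors, including a standard deviation of 1.39‰ on the spider link.

Expect spiders about a level above their diet-weighted prey, and tell the authority that cannibalism would make your estimates low.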